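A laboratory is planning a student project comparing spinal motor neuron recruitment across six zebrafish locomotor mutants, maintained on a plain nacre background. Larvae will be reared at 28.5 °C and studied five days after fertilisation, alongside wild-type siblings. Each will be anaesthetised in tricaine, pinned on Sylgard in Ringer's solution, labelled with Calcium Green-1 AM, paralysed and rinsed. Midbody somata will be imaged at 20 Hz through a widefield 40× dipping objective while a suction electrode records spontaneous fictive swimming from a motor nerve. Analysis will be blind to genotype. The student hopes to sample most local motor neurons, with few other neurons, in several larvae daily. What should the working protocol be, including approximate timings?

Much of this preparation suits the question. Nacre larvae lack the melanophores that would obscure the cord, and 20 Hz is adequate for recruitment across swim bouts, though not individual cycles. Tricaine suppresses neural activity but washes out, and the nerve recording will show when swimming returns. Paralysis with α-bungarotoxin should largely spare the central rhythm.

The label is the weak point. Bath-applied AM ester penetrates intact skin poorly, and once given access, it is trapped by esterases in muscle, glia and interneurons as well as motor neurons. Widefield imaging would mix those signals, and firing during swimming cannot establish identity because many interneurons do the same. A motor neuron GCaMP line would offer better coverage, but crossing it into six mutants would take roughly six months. Could access alone make the AM ester selective? Motor axons run out into the muscle, while interneurons stay within the cord. If I remove only the skin, dye should reach those axons and could travel back to their somata, while intact muscle keeps the cord covered. Bathing should also reach more of the pool than a local injection. Digging deeper would risk loading interneurons and cutting the axons needed for uptake and recording. Any labelled sensory cells should be recognisable by position, and paralysed muscle should add a fairly steady background that I can subtract. The dye has some distance to travel, so a short bath risks dim somata.

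I would anaesthetise, pin and peel the midbody skin on both sides in about 15 minutes, leaving the muscle intact. Bathe it in roughly 40 µM Calcium Green-1 AM with Pluronic for a full hour in darkness, then wash thoroughly. Allow 10 minutes for α-bungarotoxin, 20 for tricaine washout and electrode placement, and 20 for recording ventral somata. Staggering these two-hour preparations should allow several larvae daily.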